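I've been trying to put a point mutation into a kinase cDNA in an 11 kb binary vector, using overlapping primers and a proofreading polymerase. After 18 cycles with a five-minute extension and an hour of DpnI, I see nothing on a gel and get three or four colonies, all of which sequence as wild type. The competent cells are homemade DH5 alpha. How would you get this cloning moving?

Your amplification is most likely failing, and the few colonies are template that escaped DpnI. Fully overlapping primers anneal to each other and amplify only linearly, which works poorly at 11 kb. I'd stop copying the whole vector.

1. Amplify the cDNA as two pieces, pairing each mutagenic primer with an outer primer that overlaps the cut vector by 20 to 25 bases. Use Q5 or Phusion, about 1 ng of template and 25 cycles.
2. Cut the wild-type cDNA out of the binary vector, then gel-purify the backbone and both products.
3. Join them by Gibson or HiFi assembly for an hour at 50 °C, using 50 to 100 ng of backbone and a twofold molar excess of each insert. Include a backbone-only control. Overlap PCR followed by ordinary ligation also works.
4. Sequence the whole insert and junctions from three or four colonies.

While the primers are coming, transform your cells with 100 pg of pUC19. About 1,000 colonies from the whole transformation means 10⁷ per µg, which is marginal here. You want 10⁸ or better, so buy cells or electroporate if they fall short. Allow a full hour of recovery before kanamycin or spectinomycin selection.

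If the cDNA already sits in a small entry or cloning vector, mutate it there with your existing primers and move it across. That is also the better route if you plan several mutants.

Without convenient restriction sites, use back-to-back primers, one carrying the mutation, so that whole-plasmid amplification becomes exponential. Run 25 cycles with Q5, 1 to 10 ng of template, a six-minute extension and an annealing gradient. Pfu-type enzymes need one to two minutes per kb, so five minutes was far too short if you used one. Once you see an 11 kb band, treat with DpnI, phosphorylate, ligate and transform. Get whole-plasmid sequencing on that clone, since its backbone has been through PCR.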